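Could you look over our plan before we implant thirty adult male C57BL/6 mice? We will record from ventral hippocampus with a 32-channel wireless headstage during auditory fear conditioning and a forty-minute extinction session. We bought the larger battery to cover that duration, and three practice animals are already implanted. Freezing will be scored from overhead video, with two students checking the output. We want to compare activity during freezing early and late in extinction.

Hold the surgeries until you know that freezing is scorable with that battery. Even adult males may settle with the headstage braced against a wall or the floor. They could be freezing or resting, and your students can agree while both being wrong. Including those periods could disguise extinction, whereas dropping them removes real freezing.

1. Weigh everything on the skull, cement included, and make it as light, low, and centered as possible. The sparse evidence establishes neither a safe weight nor that habituation helps.

2. Habituate your practice mice and, before any conditioning, film them side-on for forty minutes with and without the headstage. Compare movement, immobility, and propping across several days.

3. If they prop, or immobility increases beyond its daily spread, retest with a smaller battery or a counterbalanced tether and commutator. Set your threshold only when head carriage is normal.

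4. If ambiguous stillness remains common, report freezing only from a device-free cohort given the same protocol. Compare tone-aligned recordings with baseline, accepting that you lose alignment to individual bouts.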